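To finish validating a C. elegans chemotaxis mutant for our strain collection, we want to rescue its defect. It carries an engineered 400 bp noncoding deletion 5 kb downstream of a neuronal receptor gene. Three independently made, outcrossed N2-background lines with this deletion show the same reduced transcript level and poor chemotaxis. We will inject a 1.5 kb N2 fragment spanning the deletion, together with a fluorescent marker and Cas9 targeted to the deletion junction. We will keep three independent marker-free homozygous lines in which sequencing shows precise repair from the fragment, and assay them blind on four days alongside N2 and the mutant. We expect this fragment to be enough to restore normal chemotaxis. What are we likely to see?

The deletion is noncoding and lowers the transcript, so I suspect it removes a distal regulatory element. Such an element normally has to sit on the same DNA molecule as its gene, and a 1.5 kb fragment on an extrachromosomal array would not be expected to rescue. But here Cas9 cuts the deletion junction, and only precisely repaired lines are kept. The fragment is a repair template, putting the missing 400 bp back in its native position. It needs no promoter or coding sequence of its own.

Can the repair work? Subtracting the deletion leaves about 1.1 kb of homology, ample for an insertion this size in worms. Restoring the sequence splits the junction target, so a junction-specific guide should spare both the template and the repaired allele. Low efficiency would mean more screening, and sequencing excludes imprecise events.

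Next I ask whether the deletion really causes the defect. A background mutation would survive repair, but three independently made, outcrossed lines share both the transcript reduction and the behaviour. They would all need to have acquired and retained an equivalent second lesion, which is much less plausible than the deletion affecting its neighbouring gene.

Would the repaired worms differ from N2 in any other way? A marker or array could affect movement or neuronal expression, but the retained lines are marker-free. New off-target damage is possible, although it is unlikely to affect three independent repairs alike. A silenced state persisting after repair would require a self-maintaining mechanism, whereas a missing enhancer should resume work as neurons develop in the following generations.

That leaves the assay. Chemotaxis varies from day to day, but blind testing on four days, with N2 and the mutant alongside, shows both the normal and defective levels under the same conditions.

I expect all three repaired lines to chemotax at or near the N2 level, with the mutant remaining poor. That would confirm the deletion as the cause of the defect. I would go ahead as planned.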